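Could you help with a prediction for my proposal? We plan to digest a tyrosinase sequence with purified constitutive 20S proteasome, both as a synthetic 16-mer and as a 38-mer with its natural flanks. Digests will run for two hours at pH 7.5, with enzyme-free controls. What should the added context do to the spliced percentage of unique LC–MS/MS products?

Adding context also changes the mix of products behind your percentage, and a pooled score can shift through composition alone. Disease genes, for instance, look distinctive in interaction networks partly because they come from functional classes that are distinctive anyway.

Your classes are products that keep an original substrate end, about half of which are spliced, and internal products, at roughly 13%. End fragments need just one cut, which probably favours them as splice partners. The 38-mer has more interior and no more ends, so expect a lower percentage, even with many more possible pairings. You could easily misread that as the flanks suppressing splicing.

Report the classes separately, calling a product terminal if it includes the first or last residue in either partner, and judge context from internal products. Search both undigested peptides for deletions and other faults, too, and exclude products sharing those junctions. Such false splices appear only on digestion, so your controls won't catch them. Then confirm the important products using independently synthesized substrate.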